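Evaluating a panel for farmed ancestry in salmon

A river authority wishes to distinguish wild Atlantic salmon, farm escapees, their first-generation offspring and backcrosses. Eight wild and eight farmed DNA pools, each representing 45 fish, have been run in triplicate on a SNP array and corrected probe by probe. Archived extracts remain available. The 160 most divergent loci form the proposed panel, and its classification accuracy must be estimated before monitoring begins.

Simulating directly from these frequencies risks overstating accuracy. Random measurement error raises Fst by roughly its variance divided by between-population heterozygosity. Rare shared alleles probably contribute too, by reading as absent when estimates are clipped to 0 or 1. Inflation on the order of a tenth of Fst can survive replication, probe correction and a nearly perfect r². Held-out pools suffer the same errors.

1. Measure the inflation. Individually genotype the fish in several pools, preferably fish not used to calibrate the probes. Compute Fst against one comparison population, first from genotypes and then from pools. Record the difference genome-wide and for the panel, since the two need not agree.

2. Remove apparent fixation. Set pooled values of 0 to ε and values of 1 to 1 − ε. Start with ε = 0.025, and revise it according to the true frequencies of alleles that the pools failed to detect.

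3. Bring the parents closer. For each resulting frequency f, generate values from Beta(kf, k(1 − f)), initially with k = 200. Retain the first that lies closer than f to the other parent's frequency. The direction is essential, because unrestricted resampling adds further noise. Treat every population estimated wholly or partly from pools, and leave any typed entirely as individuals unchanged.

4. Verify the reduction. Simulate the parental populations and recompute panel Fst. Aim for a fall at least equal to the panel inflation from step 1, lowering k for a stronger shift. Then generate the hybrid classes and tabulate correct assignments.

5. Address marker selection separately. Loci chosen for extreme divergence tend to perform less well elsewhere, so rerun the simulation with wild and farmed populations that had no role in choosing them.

Evidence for the size of the inflation is narrow, which makes the local measurement important. Degraded DNA may behave worse, and the procedure is untested for pooled sequencing. It is a conservative heuristic evaluated only on simulated hybrids, and its frequencies should never be presented as unbiased estimates.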